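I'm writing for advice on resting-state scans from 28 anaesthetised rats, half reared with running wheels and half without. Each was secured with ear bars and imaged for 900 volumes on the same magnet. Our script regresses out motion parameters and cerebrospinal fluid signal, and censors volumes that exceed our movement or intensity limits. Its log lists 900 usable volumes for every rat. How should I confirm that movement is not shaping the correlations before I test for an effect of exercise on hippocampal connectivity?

The standard test against mean framewise displacement will serve you. Extra tests are needed when censoring takes more data from some subjects than from others, because an average over the leftover volumes says little about what was discarded. According to your log, however, nothing was censored. Every rat has zero volumes removed and 100% retained, so neither quantity varies and neither can be correlated with anything. Your displacement average also covers the complete recording.

Here is the plan. First, average displacement over each rat's run. Second, correlate that average with the strength of each connection across the 28 animals. Third, reassign the averages to rats at random many times, recalculating the correlations to form a null distribution. Finally, scale both distributions to unit area and measure how much they share.

An overlap above the conventional 95% suggests little widespread linear dependence on movement, although it does not vouch for each connection. With that result, go on to the exercise analysis. With a lower one, review the regressors and look for faulty scans.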